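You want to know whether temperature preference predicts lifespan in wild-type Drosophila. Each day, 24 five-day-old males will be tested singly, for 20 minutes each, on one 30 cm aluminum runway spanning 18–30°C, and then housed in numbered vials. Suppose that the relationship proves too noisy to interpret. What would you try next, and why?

Model answer: Subjects are waiting their turn for a slow measurement. If the trait changes while they wait, each score partly records a place in the queue, and adding subjects to the session makes this worse.

Here, testing takes at least eight hours, and flies prefer warmer temperatures as the light period advances. Late flies will score warm regardless of their eventual lifespan, which could blur a real relationship.

I would repeat the experiment with shorter trials. A lone fly settles in about three minutes, and one reading then gives much the same answer as waiting 10–20 minutes, with no tracking. This is an observation, and its cause is unknown. I would leave each fly undisturbed for three minutes, record the temperature where it sits, retrieve it and recheck the gradient. Allowing two minutes for handling, all 24 fit into the same two mid-afternoon hours each day.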